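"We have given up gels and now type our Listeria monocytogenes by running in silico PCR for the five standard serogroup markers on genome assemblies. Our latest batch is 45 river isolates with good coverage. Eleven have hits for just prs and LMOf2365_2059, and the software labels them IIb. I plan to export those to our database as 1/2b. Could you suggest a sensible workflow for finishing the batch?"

Hold the export and run core-genome multilocus sequence typing on those assemblies, alongside references of known serotype. Assign each serotype from its cluster. Software inherits the gel's blind spot, since it reads the same markers. Rivers can carry 1/2a strains that shed lmo0737 and acquired LMOf2365_2059, and also ST782, a 4b clone missing LMOf2365_1900. Both come out as IIb however often you run PCR, simulated or real. Lineage II placement exposes the 1/2a strains, but ST782 shares lineage I with true 1/2b, so identify the clone too. Full O and H serology also works.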